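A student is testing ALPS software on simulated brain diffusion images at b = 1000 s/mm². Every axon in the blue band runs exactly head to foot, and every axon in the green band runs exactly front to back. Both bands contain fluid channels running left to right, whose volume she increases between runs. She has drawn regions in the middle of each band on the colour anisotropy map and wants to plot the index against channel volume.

ALPS divides left–right diffusivity by diffusivity perpendicular to both tract and channels. Replacing a fraction f of both regions with left–right axons, whose axial-to-radial diffusivity ratio is r, changes an index A to (1 − f)A + fr. In real brains, colour hides this inflation, which justifies masking high λ2/λ3 voxels.

Here every axon follows its band, so f is zero and A is unbiased. Extra left–right diffusion comes from the channels, and masking could erase it. Keep her regions and plot (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) against channel volume.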